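Leaf infection assays are meant to reveal which genes grey mould needs. Mutants that handle reactive oxygen badly look almost normal on detached tomato leaves, yet fail visibly on other, attached hosts. A feebler tomato defence is one untested explanation.

Droplet imaging is meant to reveal how yeast package fat. In cells storing only steryl esters, losing the assembly protein seipin looks minor until warming increases droplet production, probably partly by supplying more fat. Both tests can ask too little.

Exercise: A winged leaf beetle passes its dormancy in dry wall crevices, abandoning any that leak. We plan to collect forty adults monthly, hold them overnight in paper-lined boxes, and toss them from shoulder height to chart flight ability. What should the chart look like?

Solution: This test also makes no natural demand, and an unused function can look like an absent one. Tossing is the counterpart of the easy host or cool culture, and a leak is the real challenge. The chart may sit near zero even if flight persists, although some dormant beetles truly lose their flight muscles.

In darkling beetles, dormant fliers can ignore a toss but take off from wetness, probably seeking shelter. Check the leaf beetle by placing about twenty on a wet earthen tile, half covered by water and clear of its tray's walls. Toss a separate group. If tossing hides their ability, the tile should yield more takeoffs, and should be used for the chart.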